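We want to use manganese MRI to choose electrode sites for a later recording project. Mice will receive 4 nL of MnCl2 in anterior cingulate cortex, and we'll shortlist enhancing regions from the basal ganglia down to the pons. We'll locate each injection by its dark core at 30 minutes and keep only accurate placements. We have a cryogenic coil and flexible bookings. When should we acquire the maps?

Most people would worry about misplaced injections, but your placement check covers that.

I would focus on ranking responses that keep evolving after a single start. When early changes unwind, the ranking depends on when you look. Natural killer cells in mixed blood cultures make less interferon under low oxygen on day three, yet more than controls after a week, probably because the controls divide and lose output.

Your regions can also move in opposite directions. A next-day map alone would favour those still accumulating manganese, and could cost you a good brainstem recording site.

Farther does not mean later here. The locus coeruleus is enhanced at six hours and declines by 24, probably because the cortical deposit is running out. The nearer globus pallidus and substantia nigra keep gaining, possibly across synapses. Scan before injection and at 30 minutes, 6 hours and 24 hours. Express both delayed maps as percentage increases over the 30-minute image, and shortlist regions that enhance in either.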